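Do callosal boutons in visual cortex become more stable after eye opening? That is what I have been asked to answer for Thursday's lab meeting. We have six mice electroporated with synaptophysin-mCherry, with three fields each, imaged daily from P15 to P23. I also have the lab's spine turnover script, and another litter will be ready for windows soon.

The script could hand me a convincing answer for the wrong reason. It treats a changed address as one bouton dying and another being born. These puncta can relocate, divide or join within minutes, possibly covering tens of micrometers an hour, though that distance is extrapolated. Since travel declines with age, I could get falling turnover even if true replacement never changed. Restricting the input to big boutons will not fix that, because some of them travel as well.

On Thursday, then, I will show eighteen trajectories of puncta per volume, grouped by mouse. I will verify the volumes against vessel shadows, hold detection settings constant, and omit days when bone encroached or mean intensity shifted. Those curves describe net gain or loss only.

Stability will have to wait for the new litter. At P15, P19 and P23, I will take two stacks a minute for 20 minutes. Counting steps above 0.1 µm/s as motion, once I have checked stationary jitter, I can compare five-minute moving fractions by size and tally splits and merges separately.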